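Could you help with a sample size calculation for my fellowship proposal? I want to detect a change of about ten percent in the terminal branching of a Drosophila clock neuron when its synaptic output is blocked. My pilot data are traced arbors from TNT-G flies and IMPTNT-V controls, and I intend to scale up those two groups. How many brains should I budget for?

Budget for a third group with just the driver and reporter, in the same background. IMPTNT-V can nudge branching too, possibly through leftover activity. If it moves in the same direction as TNT-G, part of your ten percent disappears from the comparison, and extra brains will not remove that bias. Evidence for this shift is limited, so measure it in a pilot of all three genotypes. Estimate each toxin line's difference from reporter-only flies, and their difference from each other, with confidence intervals. Then use the pilot's variances to size all three comparisons.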